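A junction band of just the right length can come from a plant whose target gene was never replaced, because donor DNA can assemble that junction and integrate elsewhere. Complete loss of the nuclease site is a better guide, probably reflecting early cutting, but the offspring must settle it.

My other reading concerned bacterial plasmids. A big circle, once opened by nuclease, can migrate alongside a linear plasmid on a pulsed-field gel. One band appears, and it takes specific probes to find both. In each case, size conceals a difference that another property reveals.

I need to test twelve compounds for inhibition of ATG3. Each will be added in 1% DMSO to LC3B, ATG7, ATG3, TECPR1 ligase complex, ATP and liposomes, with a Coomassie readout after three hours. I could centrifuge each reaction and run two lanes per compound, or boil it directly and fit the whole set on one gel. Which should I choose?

The single gel would leave me judging identity by migration, just as those screens do, and overcounting whatever I expect to see. My fast band is the junction, and membrane attachment is the fact it supposedly certifies. The plasmids are the closer match, since two molecules really can share my band. ATG7 and ATP make soluble AMPylated LC3B, which can run with LC3B-II, and blocking ATG3 leaves that step intact. A good inhibitor could thus retain a fast band and be discarded.

I'll use two lanes. Before any sample buffer goes in, I'll pellet the liposomes at around 180,000 × g for 30 minutes and remove the supernatant promptly. Both fractions will be brought to one volume and loaded equally. My reference for complete inhibition will lack ATG3, since a tube without ATP would lack the intermediate too. Each compound's score will be the fast pellet band divided by all LC3B across its two lanes.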